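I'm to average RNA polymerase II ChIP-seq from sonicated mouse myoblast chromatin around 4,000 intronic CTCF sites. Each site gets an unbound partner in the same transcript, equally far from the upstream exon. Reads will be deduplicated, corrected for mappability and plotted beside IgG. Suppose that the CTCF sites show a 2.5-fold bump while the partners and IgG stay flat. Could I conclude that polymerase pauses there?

PCR pileups are the obvious objection, but deduplication deals with those. What bothers me is that my two groups differ in packaging as well as, perhaps, in the thing I want to measure. When a readout responds to a second property, whichever group has more of it gets undeserved credit. Listeners asked whether a tone rises or falls answer partly by its overall height, so high-pitched falls get reported as rises.

My equivalent of height is how much DNA a site yields before any antibody is added. At intronic CTCF sites, input alone can rise two- to threefold, probably because accessible chromatin fragments and is recovered more readily. Unbound partners needn't share that, IgG can be too sparse to show it, and mappability correction leaves it intact. My whole "pause" could be there without any extra polymerase.

So I need input from the same cells, prepared identically and sequenced to similar depth. I'll profile it at both sets of sites and compare ChIP reads per input read with Fisher's exact test, calibrated by shuffling site labels. Equal ratios mean no detectable enrichment beyond input. A higher ratio at CTCF sites still wouldn't establish occupancy. I'd check that an input dip hadn't produced it, then require a coincident sense-strand peak in nascent transcription before writing "pausing".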